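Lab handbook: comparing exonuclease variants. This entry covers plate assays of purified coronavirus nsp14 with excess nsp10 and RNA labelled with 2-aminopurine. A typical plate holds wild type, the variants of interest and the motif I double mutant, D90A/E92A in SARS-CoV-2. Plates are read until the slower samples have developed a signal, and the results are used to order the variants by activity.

Long reads with excess nsp10 can reveal any activity left in the double mutant. Whether it has any is contested between laboratories, so establish this for your preparation.

1. Use enzyme-free substrate as zero, because subtracting an active mutant understates everything else.
2. Purify subunits separately and assay each alone, including the mutant, before combining them at the same concentrations. Dependence on mixing supports intrinsic activity but cannot rule out wild-type carryover. Similar activity in one component points to contaminating RNase.
3. Convert readings with (F − F_RNA)/(F_free − F_RNA), using equimolar standards, so that plates share a scale.
4. Continue long after wild type levels off. A penultimate label takes two cuts to release, and the resulting delay can resemble inactivity.
5. Rank by lag and subsequent slope per unit enzyme, because final readings flatter slow variants.
6. Cross-check by FRET or gel, since the answer may differ between assays.
7. Record "detected" or "not detected" with conditions and detection limit, because a flat trace only sets an upper bound.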